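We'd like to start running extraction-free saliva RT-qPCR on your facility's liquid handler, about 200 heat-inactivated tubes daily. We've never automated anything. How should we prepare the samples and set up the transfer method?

I'd liquefy the saliva with proteinase K before it reaches the robot, because mucus causes most clogs, missed transfers and cross-contamination. Collect about 1 mL in one type of barcoded screw-cap tube, with no food or drink for 30 minutes beforehand. A reasonable starting point is proteinase K at 1 to 2.5 mg/mL, a minute of vortexing, then 95 °C for 10 minutes, timed once the liquid is hot. The enzyme must be inactivated or it will digest your polymerase. Agree the inactivation with biosafety first, including where any untreated tubes are opened.

If tubes must be heated unopened, try diluting 1:1 with TE afterwards, or digest an aliquot and reheat it. Cool the tubes, finish any mixing, spin for 2 to 5 minutes at about 2,000 × g, and divert any that remain stringy to manual pipetting. Let them stand on the deck for at least five minutes and turn off mixing before aspiration, since resuspended debris can raise Cts and hide positives.

Have the robot move 50 to 100 µL into an intermediate plate, then 5 µL into 15 µL of inhibitor-tolerant one-step mix, dispensed beforehand and kept cold. Use fresh filter tips, wide-bore for the first transfer. Start by aspirating at 10 to 20 µL/s, slower for the 5 µL, about 2 mm below the surface and clear of the pellet. Pause for two seconds, withdraw slowly and add a small trailing air gap. Dispense into the liquid without a vigorous blowout, and enable level sensing and clot detection if available.

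Your 200 samples fit three 96-well plates with controls. One 384-well plate saves reagent, but leave that until transfers are reliable. Include positive and negative controls on every plate and RNase P in every well to flag failed transfers. RNase P can amplify even when the viral signal is lost, so extract or swab suspected cases that test negative.

Before going live, run dyed saliva to check volumes, a positive and negative checkerboard for carryover, and about 40 samples against your manual method, including weak positives. Spinning and settling may not help in every protocol, so also compare mixed, settled and spun aliquots of individual negative salivas spiked with inactivated virus before processing. Send the facility your instrument questions and a few filled tubes early, since rack fit, barcodes and uncapping time often dictate the workflow.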